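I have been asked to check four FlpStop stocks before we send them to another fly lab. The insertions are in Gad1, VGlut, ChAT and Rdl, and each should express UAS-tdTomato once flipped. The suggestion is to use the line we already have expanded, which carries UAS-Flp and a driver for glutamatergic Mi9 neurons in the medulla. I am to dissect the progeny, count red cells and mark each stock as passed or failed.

If I judge everything in Mi9, I could fail perfectly good stocks. The reporter lies inside a different gene in each one, and it may stay dark where the cell has shut that gene down, however much GAL4 and Flp I supply.

So I need four predictions. VGlut matches the transmitter of Mi9 and should label most cells, perhaps 70 to 95 percent. Gad1 and ChAT specify transmitters that Mi9 does not use, so I expect few or none. Rdl encodes a receptor, and a neuron need not make GABA to receive it. I will look up Rdl in Mi9 transcript data and expect labelling if it is expressed.

I will get nSyb-GAL4 today so that I do not lose a generation later. Gad1 and ChAT go to that driver with UAS-Flp straight away, and any unexpectedly dark allele follows them. I am looking for a repeatable pattern particular to each locus, and I should not demand a uniformly red brain. Alongside, I will run the Mi9 line with an allele known to label Mi9, or establish VGlut as that control.

The Mi9 crosses also need an independent UAS-GFP. My number for each brain will be green cells that are also red divided by all green cells, which is only a minimum for inversion.

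If an allele is dark in Mi9 while both controls work, it passes, with a note that labelling in Mi9 was zero. If it is dark with nSyb-GAL4 too, I investigate the stock and cross. If the known allele is dark, I examine my driver, Flp and staining first.

I am extrapolating from two loci in a cholinergic cell type, and silencing is still a hypothesis. An unexpected red signal would therefore not prove host-gene expression. Should anyone ask whether the dark cells flipped, I will need to sort them for orientation-specific PCR.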